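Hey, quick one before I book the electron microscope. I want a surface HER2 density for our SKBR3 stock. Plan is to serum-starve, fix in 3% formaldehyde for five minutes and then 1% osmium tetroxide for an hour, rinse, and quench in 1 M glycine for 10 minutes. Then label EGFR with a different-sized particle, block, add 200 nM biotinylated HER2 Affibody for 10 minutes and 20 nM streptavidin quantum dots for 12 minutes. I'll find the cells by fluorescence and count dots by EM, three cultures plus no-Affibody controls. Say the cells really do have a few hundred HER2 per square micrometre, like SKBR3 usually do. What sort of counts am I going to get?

The step that decides this is fixing before you label. The Affibody recognises a folded surface on HER2, so that surface has to survive whatever comes first. Five minutes of formaldehyde is mild and would probably be fine. An hour in 1% osmium tetroxide is much harsher: it oxidises side chains such as methionine, cysteine and tryptophan, disrupts protein structure, and destroys most protein epitopes. Glycine mops up leftover aldehyde but can't reverse that damage, and longer labelling won't recover a site that's gone.

Your controls won't correct for the loss, because leaving out the Affibody only measures how much the quantum dots stick on their own. The EGFR label is likely to suffer too, and with few dots bound you may struggle even to find the cells by fluorescence.

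I'd keep the short formaldehyde fix, quench, block and do all the labelling. Take your fluorescence images, then post-fix with glutaraldehyde, adding osmium last only if you need the contrast, since it can quench and damage the dots. Check one coverslip by fluorescence before booking. That order should give dense labelling, although still fewer than one dot per receptor.

As written, expect counts at or near your no-Affibody background, very roughly zero to a few dots per square micrometre instead of hundreds, and no usable HER2 density.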